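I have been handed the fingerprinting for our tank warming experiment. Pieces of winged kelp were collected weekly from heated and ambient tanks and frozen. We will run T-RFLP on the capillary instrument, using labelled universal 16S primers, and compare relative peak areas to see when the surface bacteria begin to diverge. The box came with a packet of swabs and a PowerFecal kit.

A quick swab profile could make host damage look like community change. Rubbing breaks kelp cells, their chloroplast 16S amplifies, and the resulting peak shrinks every other relative area. If warmed tissue tears more easily, that artefact would track treatment. Deleting the peak could also delete bacteria with the same fragment length.

So I need to separate cells before extraction. I will shake 1.5–5 g per sample in sterile PBS with 1% BFR Peroxyvir, letting its detergents and enzymes work for two hours at 180 rpm and 25 °C. Debris comes out at 300 × g for 15 minutes. The supernatant then gets 10 minutes at 10,000 × g and 4 °C.

PowerFecal's beads risk more chloroplast carryover, so I will try QIAamp Fast DNA Stool on the pellets. Getting rid of alginate matters more than recovering lots of DNA.

I have no validation for this fingerprinting setup. I will first compare triplicate washes and swabs, with blanks, and run inner kelp tissue to locate the host peak.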